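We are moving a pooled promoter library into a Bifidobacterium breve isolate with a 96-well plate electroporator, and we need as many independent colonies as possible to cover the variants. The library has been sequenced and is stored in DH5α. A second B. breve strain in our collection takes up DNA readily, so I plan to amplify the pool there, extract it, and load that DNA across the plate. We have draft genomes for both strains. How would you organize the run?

Change the amplification host first. Restriction–modification systems vary within B. breve, so the second strain's methylation may leave your isolate's restriction sites exposed. It may also attract enzymes that cut methylated DNA, although that explanation is inferred. You could get fewer colonies than with unmethylated plasmid, whichever instrument delivers the pulse.

1. Retransform the pool into dam⁻ dcm⁻ E. coli, keeping enough colonies to cover the variants, and purify it there. DH5α adds its own methylation.
2. Pilot the plate settings with 0.5–1.5 µg per 100 µL of cells.
3. If the second strain still appeals, test equal amounts of one plasmid from each host on a single cell batch, in triplicate, with no-DNA wells. Nobody knows how common the penalty is, and draft genomes do not establish a methylation match.
4. Calculate efficiency as colonies ÷ (micrograms × fraction plated). Switch hosts only if the second strain beats unmethylated DNA in your isolate.

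If coverage remains inadequate, consider making a restriction-deficient derivative of the isolate, with its methylation intact, and amplifying the library there.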